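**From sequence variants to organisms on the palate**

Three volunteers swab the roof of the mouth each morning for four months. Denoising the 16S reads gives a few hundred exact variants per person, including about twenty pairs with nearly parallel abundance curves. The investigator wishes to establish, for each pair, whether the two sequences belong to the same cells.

The customary test merges a pair when its ratio is level with uncorrelated residuals, and splits it when deviations persist from day to day. Either verdict can be wrong. Interdependent species may track within counting noise, and variants sharing cells may drift when resident strains carry them in different proportions.

Let parallel curves, confirmed in counts and proportions, serve only to propose pairs. Identify both sequences in a curated oral database and compute their similarity. Most importantly, align each over its full length against whole genomes of both taxa and their close relatives.

Two exact matches at separate loci of one genome justify combining a tightly covarying pair, even with autocorrelation. Close matches to different taxa, with cross-matches much worse than the usual divergence among copies of about 1% or less, justify separation even with a level ratio. Near-identical variants lacking a common genome remain unresolved and are counted both ways.

The accuracy of these rules is unmeasured. Question any merge whose read ratio departs from the genomic copy ratio, or in which one member is ever abundant without the other.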